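## When a transcript seems to need another mini-module

Diplonemid mitochondrial transcripts are trans-spliced from pieces called modules, and some carry dense clusters of A-to-I and C-to-U editing, often near module junctions. A short transcript stretch with no apparent genomic match can fit a neighbouring module's genomic flank once those two substitutions are allowed. Ordinary aligners count them as mismatches, so a failed alignment does not establish a missing mini-module.

The likely explanation is that editing disguises the end of an ordinary module. However, the shortest stretches could be real mini-modules, encoded elsewhere, that fit a flank by chance.

## Check both genomic flanks

Before proposing a mini-module, continue both neighbours' alignments into their genomic flanks, in transcript orientation. Accept genomic A opposite cDNA G, genomic C opposite cDNA T, and known DNA variants. Allow for uridines appended to the upstream module, which appear as up to about 50 extra Ts. Treat many shuffled flanks identically as controls.

If an adjoining flank clearly beats the controls, first try extending that module. Otherwise, leave the stretch unassigned and search all contigs and raw DNA reads with the same tolerance.

## Extend without erasing a real module

Exclude genomic variants with DNA reads before recording editing sites.

A stretch of only several nucleotides may fail to beat the controls whatever its source, and will also match elsewhere in the genome by chance. Do not assign it on alignment alone, because a wrong merger erases a module and records false editing sites. Examine the neighbours' unspliced precursors. Edited copies of the stretch between a module body and its untrimmed flank support extension. Their absence settles nothing, because editing might follow trimming.

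## When to annotate a separate module

Clustered editing occurs in *Diplonema*, *Rhynchopus* and, judging from sequence comparisons, *Hemistasia*. Apparent mini-modules that fit neighbouring flanks are known from *Hemistasia phaeocysticola* cox1, although not every unmatched stretch there is explained this way. Check gaps individually in other genes and species too.

Ordinary alignment is enough when a transcript aligns fully apart from appended uridines and its poly(A) tail, as in *Diplonema* cox1. If a long stretch fits neither flank even with editing allowed, look for a missing module, possibly on an unsampled chromosome. Annotate a separate module when the stretch matches its own locus uniquely and has its own precursor. Otherwise, check the flanks before adding one.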